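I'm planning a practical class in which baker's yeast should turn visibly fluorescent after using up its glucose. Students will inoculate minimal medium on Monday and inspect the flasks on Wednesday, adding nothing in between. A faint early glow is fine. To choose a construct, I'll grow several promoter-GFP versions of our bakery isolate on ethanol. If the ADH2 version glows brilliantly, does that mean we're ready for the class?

Most people would take the brightest strain on ethanol, but that result only demonstrates expression on supplied ethanol. In CEN.PK in minimal medium, ADH2 is strong on fresh ethanol yet stays weak after a glucose batch switches to its own ethanol. For your isolate, that is a risk to check.

Rehearse in the class medium with ADH2, SSA1, HXT7 and GFP-free cells. Follow fluorescence through Wednesday, measuring glucose and ethanol to locate the shift. Keep ADH2 if it is bright afterwards. Otherwise, make SSA1 your first choice for this two-day schedule.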